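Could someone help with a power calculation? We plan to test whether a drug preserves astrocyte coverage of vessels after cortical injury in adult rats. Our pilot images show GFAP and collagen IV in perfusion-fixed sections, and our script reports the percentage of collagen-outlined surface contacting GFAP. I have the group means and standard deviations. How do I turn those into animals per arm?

Remeasure before calculating, because your effect size may be distorted. Rat vessels with the heaviest GFAP wrapping often stain faintly or not at all for collagen IV, even with pepsin. Your script probably underestimates coverage, perhaps differently between arms. The bias has not been quantified, so compare masks in both pilot groups using an independent vessel label. Confirm its continuity and GFAP preservation, as tomato lectin can fail the first check and fluorescent gelatin the second in mice. Base your sample size on per-animal coverage and variance from the validated mask.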